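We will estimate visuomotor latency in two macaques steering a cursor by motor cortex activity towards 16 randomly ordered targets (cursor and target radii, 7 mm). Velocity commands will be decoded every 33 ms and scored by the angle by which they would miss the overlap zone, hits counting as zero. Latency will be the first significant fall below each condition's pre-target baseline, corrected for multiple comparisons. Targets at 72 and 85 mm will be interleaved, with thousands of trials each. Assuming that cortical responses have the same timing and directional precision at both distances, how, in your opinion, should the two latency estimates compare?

The two latency estimates should be essentially the same, most likely falling in the same 33 ms bin, with an occasional one-bin difference if the fall begins near the significance threshold.

The feature worth examining is that errors are scored from the edge of the overlap zone, which makes the nearer target more forgiving. Cursor and target overlap when their centres are within 14 mm. The zone therefore has a half-angle of arcsin(14/72), about 11.2°, for the near target and arcsin(14/85), about 9.5°, for the far one. An identical command that misses both is scored about 1.7° better at the nearer distance.

To move the latency, this difference would have to change appreciably either the size of the early fall or the noise against which it is tested. Before the target can influence the cortex, commands are unrelated to its randomly chosen direction, so the mean error from the centre is about 90°. Edge scoring reduces that to roughly 79° for near targets and 81° for far ones. Each condition is compared with its own baseline, which removes that offset. What remains is a difference of at most roughly 2% in the size of the fall, with nearly identical trial-to-trial spread.

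Once target information arrives, error should drop by tens of degrees over a few bins. A 2% change in that drop corresponds to a shift of a few milliseconds at most, well below the decoding interval. With thousands of trials per distance, both conditions should reach significance early in the decline, before the cursor has travelled far enough to alter the geometry. Interleaving also means that they share any drift in attention or recording quality, and the same multiple-comparison correction applies to both.

The scoring is suitable as proposed, and the two distances should give matching latencies within each monkey.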